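Cholesterol efflux assays measure how well serum draws cholesterol out of cells. With human serum, one transporter, ABCA1, does a substantial share of the work. Expect that of mouse serum and you overestimate its role severalfold, possibly because mice supply less of the particle it loads. Experience with one mixture can masquerade as knowledge of all mixtures.

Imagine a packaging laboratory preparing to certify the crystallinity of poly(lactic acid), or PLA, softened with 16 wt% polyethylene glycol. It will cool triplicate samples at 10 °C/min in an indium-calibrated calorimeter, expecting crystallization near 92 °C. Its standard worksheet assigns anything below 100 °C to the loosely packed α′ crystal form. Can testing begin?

That worksheet also distils experience with one composition, and will project it onto whatever arrives. Pure PLA is the human serum here, and the softened blend is the mouse. Because α′ releases less heat per gram than the orderly α form, mistaking α for α′ means inferring about 1.3 times as much crystal as exists.

The glycol does allow α to grow below 100 °C. A small burst of heat just before melting is no proof of earlier α′ either, as some can accumulate unseen while the sample warms. The laboratory should first revise its worksheet to treat cooling and reheating separately, ideally with X-ray patterns of each. Failing that, provided reheating shows no crystallization peak, it should declare α assumed for cooling and α′ for later gains.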